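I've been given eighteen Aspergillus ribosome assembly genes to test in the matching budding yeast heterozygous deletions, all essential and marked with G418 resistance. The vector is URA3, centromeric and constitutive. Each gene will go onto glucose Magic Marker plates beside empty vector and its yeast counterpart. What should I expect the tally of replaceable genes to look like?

Glucose repression needn't concern me, since the promoter is constitutive.

What does concern me is scoring survival as an excess over a control that has colonies of its own. Marginal survivors probably get lost in such comparisons. An Aspergillus protein that supports slow growth could thus be written off, even beside a healthy yeast control, and my tally may run low.

This plating can lose about one real complementer in three, including partial rescuers and sometimes the native gene. That figure is rough, and not every lab sees the problem, so I'll find out whether we do.

Every negative or doubtful construct gets dissected with both controls: twenty tetrads on nonselective medium, extended until I have about fifteen wild-type spores with plasmid. After a week, empty vector should show at most two survivors per tetrad. Elsewhere I'll test every third or undersized colony, and call rescue when I repeatedly find spores that grow on G418 and without uracil, but not on 5-FOA.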